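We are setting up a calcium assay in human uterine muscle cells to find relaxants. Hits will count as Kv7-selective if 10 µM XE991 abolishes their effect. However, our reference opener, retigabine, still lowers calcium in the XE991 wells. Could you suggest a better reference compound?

Keep retigabine until you have tested the blocker. Your dose only about halves current through Kv7.5-containing channels, allowing retigabine to restore or even exceed the initial current. It barely revives Kv7.4 under the same conditions. Your rule could therefore discard real Kv7 openers.

Determine your cells' subunits by quantitative PCR. Then patch them, measuring current before treatment, with XE991, and with both compounds. Experience differs across labs, so do this in your screening cultures. If substantial current survives, establish near-complete block and repeat the assay before calling any response off-target.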